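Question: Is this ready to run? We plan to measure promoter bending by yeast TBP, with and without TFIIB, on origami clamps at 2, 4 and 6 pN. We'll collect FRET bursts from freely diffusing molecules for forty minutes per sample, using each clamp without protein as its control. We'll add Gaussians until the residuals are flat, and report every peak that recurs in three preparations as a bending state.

Best answer: People often worry that surface tethering perturbs such complexes, but yours are diffusing freely.

Look instead at what your control removes. It takes away the binding partner and keeps the support, and no sample does the reverse. That design shows that a signal requires the partner, but cannot show whether it also requires the support. A signal needing both may recur just as faithfully as the one you want.

Here the partner is TBP and the support is origami, a combination that can give density around E = 0.4–0.5 which is missing on linear DNA. Nobody knows why. It could pass both your tests, flat residuals and reproducibility, and you would announce a partly bent intermediate without evidence that the promoter adopts one.

So test any middle peak without the origami before naming it. Add the same labelled promoter as a free duplex, alone and with each protein combination, matching buffer, concentrations and burst selection. Use that to locate the unbent and bent peaks. Also cut the spring strand on one clamp, which gives you the carrier without tension.

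If the extra density is missing from the duplex but persists at every force, including zero, and with both protein mixtures, fit it as a middle Gaussian of fixed area. Omitting it can distort the main peaks, while letting it float can swallow real signal. Calculate the bent fraction from the two assigned peaks alone, and check that your conclusions survive plausible changes in the fixed area. If it shows up on the duplex, or varies systematically with force or TFIIB, leave its area free and investigate.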